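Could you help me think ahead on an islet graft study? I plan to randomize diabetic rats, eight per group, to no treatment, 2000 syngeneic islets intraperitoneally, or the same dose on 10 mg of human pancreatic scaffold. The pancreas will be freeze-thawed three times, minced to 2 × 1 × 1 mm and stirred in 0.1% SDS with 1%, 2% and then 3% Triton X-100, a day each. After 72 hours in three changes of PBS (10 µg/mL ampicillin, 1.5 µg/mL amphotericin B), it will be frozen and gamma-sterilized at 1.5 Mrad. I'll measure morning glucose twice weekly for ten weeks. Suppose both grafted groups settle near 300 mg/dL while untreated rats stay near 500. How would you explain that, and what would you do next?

Let's start with what morning glucose responds to: total insulin supply, set against feeding and insulin sensitivity. If the scaffold did nothing, we would expect both grafted groups to improve equally, just as you describe. Recovery of native beta cells should also appear in the randomized untreated rats, so we can credit the 200 mg/dL fall to transplantation. At 300 mg/dL, there is also plenty of room to see further improvement.

Could detergent residue be hiding a benefit? If 10 mg of wet scaffold holds roughly 10 µL, it carries about 10 µg of free SDS and 300 µg of Triton before washing. Millimetre pieces equilibrate over hours, so three generous, day-long washes should cut that by orders of magnitude. Some SDS stays bound, but it would have to injure enough islets to cancel the benefit almost exactly. That is possible but unlikely, and these curves give no positive sign of toxicity.

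We should also ask whether the islets stay on the fragments. If most disperse in the peritoneum, both arms effectively receive the same graft. Glucose cannot distinguish that from attached islets gaining nothing, although either means this preparation did not help.

So we would conclude that the islets give partial control and that the scaffold adds no detectable benefit at this dose and site. Next, we would run glucose tolerance tests with rat C-peptide and recover the fragments to examine insulin staining, vessels and inflammation. Bare fragments would point us towards better attachment or an omental pouch, while healthy attached islets would support trying a higher dose.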